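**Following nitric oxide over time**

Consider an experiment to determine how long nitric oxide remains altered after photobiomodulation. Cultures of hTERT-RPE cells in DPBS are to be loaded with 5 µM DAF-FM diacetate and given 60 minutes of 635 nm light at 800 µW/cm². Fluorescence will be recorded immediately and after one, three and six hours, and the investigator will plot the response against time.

Each reading comes from dye inside cells, and their fuel determines which way light moves it. Pyruvate gives an immediate rise of about 15%, no substrate gives no change, and succinate gives a dip of roughly 20% at one hour that halves by six. That dip may or may not reflect NO. Baselines are also severalfold lower without pyruvate, so a curve describes only its own buffer.

Compare raw readings with same-buffer, foil-covered wells at every time point. Run the time course in 8 mM sodium pyruvate, testing any other fuel beside it.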